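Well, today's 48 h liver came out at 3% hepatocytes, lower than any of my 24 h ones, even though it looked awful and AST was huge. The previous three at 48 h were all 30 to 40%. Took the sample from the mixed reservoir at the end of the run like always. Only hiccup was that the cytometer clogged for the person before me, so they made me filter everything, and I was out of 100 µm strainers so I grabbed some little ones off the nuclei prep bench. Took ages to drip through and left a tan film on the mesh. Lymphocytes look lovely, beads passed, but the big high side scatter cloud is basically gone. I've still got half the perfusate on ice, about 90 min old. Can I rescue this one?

Yes, very likely, using the half on ice. Nuclei prep strainers are usually 20 to 40 µm or finer, and rat hepatocytes are about 20 to 30 µm, larger when swollen or clumped. That tan film is almost certainly your missing cloud, while the lymphocytes went straight through.

Start now, because damaged hepatocytes won't keep:

- Resuspend the perfusate by gentle inversion, since the cells will have settled. Check a drop with trypan blue beside the filtered sample. Large cells in only the unfiltered one confirm the cause.
- Set aside a little for a cytospin or smear, then spin and stain as usual, keeping it cold and using wide-bore tips.
- Borrow a 100 µm strainer, wet it first and rinse it through with buffer. A 70 µm is second best, but may lose clumps, so note it if you use one. Avoid the blue strainer caps on flow tubes, which are typically 35 µm.
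- Mix just before loading, use your usual settings and watch the time plot for any leftover clog.

If the cloud returns, use the rerun, record the delay and exclude the 3% as a filtration artifact. The hepatocyte fraction should be usable, though perhaps a little low, but I wouldn't compare its viability directly with the earlier livers. Don't add back cells from the film, because recovery would be uneven.

If you can't get a suitable strainer or cytometer time within about an hour, count the unfiltered sample in a hemocytometer and fix the slides, reporting that result separately from your flow data. If even the unfiltered sample shows mostly debris and bare nuclei, the cells have broken up, and AST and histology will have to represent this liver.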